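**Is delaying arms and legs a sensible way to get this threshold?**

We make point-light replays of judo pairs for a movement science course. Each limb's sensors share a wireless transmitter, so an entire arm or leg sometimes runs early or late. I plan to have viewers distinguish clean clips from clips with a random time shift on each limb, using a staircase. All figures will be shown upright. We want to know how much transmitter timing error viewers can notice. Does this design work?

**Best answer:** Shifting whole limbs is the obvious approach, and its known weakness appears when someone wants an inversion cost as evidence of biological motion processing. It gives roughly equal upright and inverted thresholds, probably because figures with intact limbs continue to look human. For that purpose, one has to desynchronize the joints within each limb.

Your figures are all upright, though, and your question concerns an error that really does move each limb as a unit. Nothing in your conclusion depends on inversion. Scrambling within limbs would simulate a different fault and probably give you an unnecessarily strict tolerance.

Go ahead with your design. Give all joints of a limb the same offset, vary the offset range with your staircase, and fit each viewer's 75 percent correct threshold. Report that range in milliseconds. Choose the clean and shifted segments independently, and leave enough recording at either end for the shifts. Make both clips equally long and representative of your replays, since errors between limbs take time to see and very brief clips would understate their visibility.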